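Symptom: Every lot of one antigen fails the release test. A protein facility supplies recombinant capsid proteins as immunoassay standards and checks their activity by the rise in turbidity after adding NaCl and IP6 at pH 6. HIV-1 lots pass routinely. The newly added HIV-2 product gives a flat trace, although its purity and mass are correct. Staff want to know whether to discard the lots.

Keep the lots until you have changed the test. Sound HIV-2 capsid protein can fail to assemble in NaCl at up to 3 M, with IP6 present, so this trace cannot distinguish good material from bad.

Retest each lot at 200 µM in 1 M potassium glutamate with 1 mM IP6 and 50 mM potassium HEPES. Introduce the protein last and immediately record absorbance at 350 nm, at 37 °C, against buffer alone. Active material should cloud within minutes, but give slow samples several hours.

Specify pH 7.0, where cones and tubes form. At the acidic pH chosen for HIV-1 cones, HIV-2 reacts faster in glutamate but produces chiefly spheres. Damaged protein can also cloud by aggregating, so confirm ordered particles by electron microscopy before setting a pass threshold.

This behavior rests on limited evidence and has not been uniform between laboratories. Validate it by splitting one fresh lot between chloride and glutamate. Establish conditions separately for interface mutants or capsid proteins from other lentiviruses in your catalog.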